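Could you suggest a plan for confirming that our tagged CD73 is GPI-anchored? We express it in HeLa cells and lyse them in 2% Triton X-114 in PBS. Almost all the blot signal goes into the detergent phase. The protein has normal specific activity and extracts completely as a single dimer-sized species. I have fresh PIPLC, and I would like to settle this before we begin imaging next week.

Complete extraction as an active dimer tells me your CD73 is folded and well dispersed. Misfolded, aggregated proteins can linger in the aqueous phase despite their anchors, and they need guanidine treatment followed by its removal. Yours gives no reason for that, so run the ordinary native assay.

Warm cleared lysate at 37°C for 10 minutes and centrifuge without cooling at 21,000 × g for 10 minutes. For each of two reactions, take about 50 µL of detergent phase, add 550 µL of 0.1% Triton X-114 in PBS, and chill until clear. Give one tube 8 U PIPLC and the other buffer. After 2.5 hours at room temperature, separate both again. Precipitate each phase with methanol/chloroform and 30 µg carrier BSA, then blot equal proportions.

A weaker detergent band in the enzyme tube supports anchoring, which partitioning alone cannot establish. The aqueous gain may look small because cleaved protein can bind PVDF poorly. Reprobe for endogenous CD59 to check the enzyme. If both proteins shift, go ahead with imaging.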